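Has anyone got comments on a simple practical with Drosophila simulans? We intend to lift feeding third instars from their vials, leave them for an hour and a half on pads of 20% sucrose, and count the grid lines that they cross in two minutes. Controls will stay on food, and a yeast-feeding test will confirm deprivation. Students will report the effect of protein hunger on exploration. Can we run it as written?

Your confirmation step shows that the intended state is present, but you are also relying on it to show that this state causes a different behaviour. Treatments often do more than their label says, and a check aimed at the intended effect will pass regardless of what else has happened.

In your case the unlabelled effect may be osmotic. The pads hold about 0.58 M sugar, and the larvae have no separate water source. If they cross more lines because they are drying out, the class will wrongly put it down to protein.

That is probably what happens in melanogaster. After the same exposure those larvae take in about twice as much water, and drinking time alone normalises their crawling, so their increased yeast feeding does not explain their pace. I would suspect the same of simulans, but it needs a pilot.

Run three sets through the grid: fed, continuously on sucrose, and sucrose followed by 15 minutes on water. Use the same quick rinse throughout. If thirst matters, the third set should approach the first. Give the feeding test its own rescue too, by seeing whether complete food with 20% sucrose keeps yeast intake normal.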